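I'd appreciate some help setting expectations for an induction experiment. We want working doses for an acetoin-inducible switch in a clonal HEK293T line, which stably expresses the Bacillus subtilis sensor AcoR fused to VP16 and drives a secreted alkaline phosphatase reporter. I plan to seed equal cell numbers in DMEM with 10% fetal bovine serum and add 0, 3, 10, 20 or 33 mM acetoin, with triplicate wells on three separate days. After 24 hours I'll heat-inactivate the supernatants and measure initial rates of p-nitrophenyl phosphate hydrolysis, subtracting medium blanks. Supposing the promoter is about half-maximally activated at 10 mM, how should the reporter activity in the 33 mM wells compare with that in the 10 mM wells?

A simple saturating response gives a useful starting point. With half-maximal activation at 10 mM, activation at 33 mM is 33/(33 + 10), or about 77% of maximum, against 50%. The ratio of induced signals is therefore about 1.5. A Hill coefficient of two would give about 1.8, and even a very steep response cannot exceed about two. Secreted phosphatase is stable, and initial rates are proportional to its accumulated amount, so the assay should preserve this ratio.

The main concern is whether 33 mM acetoin impairs growth or secretion. Cancelling the expected gain would require output to fall by about a third relative to the 10 mM wells. Acetoin is a small, neutral, membrane-permeant molecule, much less reactive than diacetyl, and this dose is about 0.3% by weight. It raises nominal osmolarity by only about a tenth, with little sustained osmotic stress. A modest cost is possible, but such a large loss within 24 hours seems unlikely.

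Acetoin is also somewhat volatile, so vapour could reach neighbouring wells. However, it is very water-soluble, and flattening the comparison would require several millimolar to transfer. Slight transfer would matter chiefly in the zero-dose wells, which can sit on a separate plate.

The 33 mM wells should therefore show roughly 1.5 times the activity of the 10 mM wells, or up to about twice if activation is cooperative. That ratio applies after subtracting the uninduced signal. With only medium blanks subtracted, any basal expression will bring it slightly closer to one.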